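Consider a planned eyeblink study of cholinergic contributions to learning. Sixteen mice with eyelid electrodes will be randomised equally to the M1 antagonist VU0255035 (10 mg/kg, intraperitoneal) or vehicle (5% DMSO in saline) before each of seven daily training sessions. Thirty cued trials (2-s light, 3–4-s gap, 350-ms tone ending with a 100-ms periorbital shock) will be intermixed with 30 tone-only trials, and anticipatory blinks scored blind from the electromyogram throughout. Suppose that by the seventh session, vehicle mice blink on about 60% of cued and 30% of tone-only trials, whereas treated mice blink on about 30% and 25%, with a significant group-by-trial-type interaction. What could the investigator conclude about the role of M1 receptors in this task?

I start with what the electrode records, which is eyelid muscle activity. Fewer anticipatory blinks could reflect weaker learning, but also poorer hearing, drowsiness or weaker motor output. If M1 played no part in the discrimination and the drug merely suppressed responding, I would expect both trial types to suffer, since they share the same tone and muscle. Halving cued responses from 60% to 30% should take tone-only responses from 30% to about 15%. Instead they stay near 25%, and the cued-to-uncued ratio falls from 2 to 1.2. Neuromuscular transmission is also nicotinic, so direct eyelid weakness is unlikely.

Could spontaneous blinks supply a floor that hides suppression? They would have to produce nearly all of that 25% within a window of about a quarter of a second. That would require roughly one blink-like event per second, which seems high for a resting mouse, and the pre-tone recordings would reveal it. I think general suppression is the less likely explanation.

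I would conclude that M1 blockade impairs the conditional discrimination, shrinking the cued advantage from about 30 points to 5 while largely sparing tone-only responding. This supports a role for M1 receptors in using the earlier light to guide the response to the tone. Because the drug is systemic and present in every session, I would not assign that role to a brain region, or specifically to acquisition rather than attending to, holding or using the cue. Dosing already trained mice would test that finer distinction.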